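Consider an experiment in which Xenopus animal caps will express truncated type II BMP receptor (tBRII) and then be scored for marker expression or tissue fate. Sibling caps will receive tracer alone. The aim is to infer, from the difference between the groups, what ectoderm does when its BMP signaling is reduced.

Measure both phospho-Smad1/5/8 and phospho-Smad2 by blotting treated and control caps at stage 15. The need follows from how the difference arises.

Fate reflects all the signals a treatment changes. tBRII lowers BMP signaling, read through Smad1/5/8, and Activin/Nodal signaling, read through Smad2. At 500 pg per cell, expect to lose about half the first signal and most of the second. One fate score cannot separate two losses, and because laboratories differ in their results, you need your own measurement of each.

It follows that a BMP-only reading requires phospho-Smad2 to hold. If it falls, try lowering the dose against both readouts, though whether that can restore selectivity remains open. Otherwise, report dual inhibition or substitute 20 µM dorsomorphin and repeat the blots.

The second pathway's contribution also depends on the tissue. Blocking both efficiently yields retina from caps, yet represses eye-field genes in at least one adherent human embryonic stem cell line. So block both for frog cap retina, and elsewhere compare output with and without Activin/Nodal inhibition before adopting it.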